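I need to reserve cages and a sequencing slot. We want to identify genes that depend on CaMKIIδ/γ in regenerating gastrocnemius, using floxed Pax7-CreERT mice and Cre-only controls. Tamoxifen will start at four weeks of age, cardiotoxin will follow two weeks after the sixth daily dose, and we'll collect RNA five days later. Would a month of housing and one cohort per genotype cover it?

Your calendar assumes that the baseline is clean as soon as the source is shut. But material already made can stay active and flatten the difference that you hope to see. Plant cells carrying a luciferase reporter illustrate this: after a night's rest they barely seem to respond to hormone, probably because enzyme accumulated beforehand obscures the new signal.

For you, the carry-over is kinase in resting satellite cells, alongside fibres whose genes remain intact. Both genotypes would start repair with CaMKII, and real targets could drop off your list. The evidence is preliminary, but the protein can still be there three months after tamoxifen, so postponing the injection won't reliably help.

Book about 17 weeks from the first dose, plus time for a blot, and two cohorts per genotype. Follow the six doses with weekly ones until week 8, then give a preparatory injury, which should thin out the protein as cells multiply. At week 16, use one cohort to check by western blot that myoblasts from the regenerated muscle lack CaMKII. If they do, reinjure that muscle in the other cohort, and set your RNA collection for five days after this second injury.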